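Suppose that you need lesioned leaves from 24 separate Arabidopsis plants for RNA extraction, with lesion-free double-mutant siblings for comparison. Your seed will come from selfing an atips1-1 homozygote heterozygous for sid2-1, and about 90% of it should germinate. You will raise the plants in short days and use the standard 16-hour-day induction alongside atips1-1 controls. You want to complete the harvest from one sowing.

Start by setting the expected lesioned fraction at one quarter.

**1. Why is the fraction one quarter when sid2-1 is normally recessive?**

In atips1-1, one copy is enough to prevent visible lesions. Heterozygotes and sid2-1 homozygotes both stay clean, leaving only the offspring with two normal SID2 copies to supply lesioned leaves. Growing 32 plants in the hope of 24 would yield about eight.

**2. How many seeds should you sow?**

For about 97.5% confidence, the number of plants N must satisfy Np − 2√(Np(1−p)) ≥ 24. With p = 0.25 and N = 140, the expected count is 35 and the margin is about 10, which just meets the target. Dividing by 0.9 for germination gives 156 seeds.

**3. Can clean leaves be pooled as the double-mutant sample?**

They cannot be pooled on appearance, because two thirds of the clean plants are heterozygous. Freeze each plant's leaves separately, genotype a spare piece by PCR, and extract the comparison RNA only from confirmed sid2-1 homozygotes.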